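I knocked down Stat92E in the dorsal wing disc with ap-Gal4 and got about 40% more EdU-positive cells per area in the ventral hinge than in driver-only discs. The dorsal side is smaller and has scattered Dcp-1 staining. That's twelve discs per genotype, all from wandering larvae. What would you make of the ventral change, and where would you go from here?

I'd suspect extra Upd from the dorsal side. JAK/STAT normally restricts upd expression, so Stat92E knockdown can overstimulate untargeted neighbours, though that may not explain the EdU. Compensatory proliferation is also plausible, with stressed or dying dorsal cells releasing Upd ligands, Wg or Dpp. However, dorsal damage can delay pupariation, so wandering larvae may not be comparable, and tighter cell packing also raises counts per area.

First, rescore your images as EdU-positive fraction of nuclei, against distance from the dorsal compartment. A nearby peak suggests local signalling, while a uniform rise suggests timing or a systemic effect. Then repeat with four-hour egg collections, a control hairpin and PH3, recording pupariation times.

If it holds, examine ventral 10xSTAT-GFP, dorsal upd transcript and the JNK reporter TRE-RFP. Coexpress dominant-negative Dome, which traps Upd, to test ligand dependence. Block dorsal death with Dronc RNAi, since p35 creates mitogenic undead cells. If the increase survives with Dcp-1 staining gone, try dorsal bskDN or upd3 RNAi, and confirm with a second Stat92E hairpin.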